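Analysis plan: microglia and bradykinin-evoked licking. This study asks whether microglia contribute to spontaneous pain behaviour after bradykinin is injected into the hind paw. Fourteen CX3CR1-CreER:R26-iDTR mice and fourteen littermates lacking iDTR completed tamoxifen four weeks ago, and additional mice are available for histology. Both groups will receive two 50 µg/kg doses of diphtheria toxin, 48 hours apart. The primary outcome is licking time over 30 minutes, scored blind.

Bradykinin injection and scoring will both occur on day 3, with the second toxin dose defined as day 0. Dorsal root ganglion (DRG) macrophages are ablated despite the interval after tamoxifen, so a day-1 comparison would probably confound their loss with microglial loss. By day 3, their numbers should have recovered while spinal microglia remain depleted.

Because this window has little replication, we will first sample six mice per point before toxin and on days 2, 3 and 4. We will calculate density divided by control density for Iba1 in dorsal horn and lumbar DRG, and F4/80 in paw skin. The earliest day with both peripheral ratios near one and a low spinal ratio will replace day 3 if different.

We will report the group difference in licking with its confidence interval. Attribution to microglia will require the same staining pattern in the tested animals, plus rotarod scores and baseline mechanical and thermal thresholds comparable to controls. Conclusions will not distinguish brain from spinal microglia or assume that repopulated macrophages function normally.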